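What does it mean when a control outperforms the test? Fluorescent tension sensors in tissue are compared with a version missing one anchor, which should bear no force. That version can give the higher reading, possibly through a change in shape, and subtraction then implies negative tension.

In flies, a disabled form of a neuron-silencing toxin serves as the control, yet can itself impair behaviour, possibly through indirect toxicity. An active control shrinks an effect, as in the flies, or reverses it, as with the sensor.

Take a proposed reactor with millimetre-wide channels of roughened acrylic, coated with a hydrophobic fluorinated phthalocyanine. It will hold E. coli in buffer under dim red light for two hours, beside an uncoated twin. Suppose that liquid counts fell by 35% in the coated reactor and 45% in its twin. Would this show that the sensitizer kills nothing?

The two arms differ in surface as well as in the activity of interest. They can therefore reach similar readings by separate routes, and their difference measures neither. The twin, like the truncated sensor, generates its own signal, probably through adhesion. Subtraction gives minus ten percentage points, and a functioning coating might be abandoned.

The fluorinated layer can almost completely suppress the loss that bare rough acrylic causes, so nearly all of the 35% could be killing. Test both reactors with the lamp on and off, at least in triplicate. Take the coated reactor's dark log reduction from its lit one, then deduct any extra log reduction that light causes in the twin. A remainder reliably above zero would support photosensitized killing, even though the twin removes more cells.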